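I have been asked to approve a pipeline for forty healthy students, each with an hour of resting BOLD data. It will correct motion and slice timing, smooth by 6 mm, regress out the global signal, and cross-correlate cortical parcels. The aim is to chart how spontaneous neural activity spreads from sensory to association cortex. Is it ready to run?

Every event here is timed through an intermediary, and the intermediary changes from parcel to parcel. If some intermediaries are sluggish, simultaneous events get recorded as a sequence. Removing one shared signal won't help, because whatever remains has passed through the same intermediaries.

Mine are the local blood vessels. Primary cortex tends to respond early and association cortex late, possibly because its small vessels are sparser. That is exactly the order we hope to find, so we could announce a neural wave where none exists.

I won't approve it yet. Resting lags most likely reflect hemodynamic response timing more than anything in transit. A synchronous trigger can produce much the same pattern, and network signals can keep it after global regression. Other labs report mixed results, so I'll check our data.

I'll save a lag map against the gray matter mean before regression. Then I'll extract networks by spatial followed by temporal independent component analysis, map each against its own time course, and correlate the centered maps with the global one. If they agree, I'll use the global map as an approximate timing correction before anyone interprets direction.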